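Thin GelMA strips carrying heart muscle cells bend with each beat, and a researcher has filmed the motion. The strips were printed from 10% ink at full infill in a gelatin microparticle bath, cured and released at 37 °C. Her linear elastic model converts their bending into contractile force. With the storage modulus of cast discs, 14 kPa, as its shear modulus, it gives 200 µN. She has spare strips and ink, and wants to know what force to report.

The films record deformation, so the force depends on the stiffness supplied to the model. For fixed geometry, deformation and Poisson's ratio, with the gel providing the resistance, force is proportional to shear modulus. Therefore:

Corrected force = original force × (strip G′ / cast G′).

Now consider how each material arose. The discs cured as uninterrupted ink. The strips cured among gelatin particles, some of which were probably enclosed and then melted away. Full infill does nothing to exclude such pores, because it describes only the nozzle's route. Dilution and reduced curing may weaken the network further.

Treating the strip as a mildly diluted, mildly porous casting would give a modulus ratio near one third. The actual loss can exceed an order of magnitude, and a better planning ratio is 1/15 to 1/20. Substitution gives a strip modulus of roughly 0.7–0.9 kPa and a force of roughly 10–13 µN. The original 200 µN could thus overstate the cells' strength more than tenfold.

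Swelling cannot supply the missing ratio. Such prints swell about twice as much as castings, which implies half the polymer concentration. Squaring that half predicts just a fourfold loss and would still leave the force much too high.

The planning ratio has a narrow basis and the strips may be softer still, so a reportable force requires these steps:

1. Print 1 mm slabs with the same ink, bath and cure in three independent batches, recording pressure, and cast controls alongside.
2. Remove the bath and test 8 mm punches on sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s. Add a reading near the beating frequency.
3. Repeat with cell-bearing prints cultured to the age at filming, since stiffness can change in culture.
4. Rerun the model with that modulus and the strips' swollen dimensions, carrying the variation between batches into the force's uncertainty.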